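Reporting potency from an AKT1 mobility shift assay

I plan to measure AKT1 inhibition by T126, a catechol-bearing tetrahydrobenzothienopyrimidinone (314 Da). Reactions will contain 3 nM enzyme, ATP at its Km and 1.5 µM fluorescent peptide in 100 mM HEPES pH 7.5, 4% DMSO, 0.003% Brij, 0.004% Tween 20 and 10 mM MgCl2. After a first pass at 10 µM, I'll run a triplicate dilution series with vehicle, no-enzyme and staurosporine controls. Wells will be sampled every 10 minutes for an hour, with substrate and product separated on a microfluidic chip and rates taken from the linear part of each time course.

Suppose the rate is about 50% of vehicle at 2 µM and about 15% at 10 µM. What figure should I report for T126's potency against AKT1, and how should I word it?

Your treated and vehicle wells share enzyme, ATP and DMSO, so the question is whether T126 brings anything besides ordinary inhibition. Aggregates could sequester 3 nM enzyme, and that loss would not cancel against vehicle or show up with staurosporine. However, they would have to form by about 2 µM in 4% DMSO with two detergents present. The detergent levels are modest, but they work against this, and aggregators often give steep curves. Simple inhibition with an IC50 of 2 µM predicts 17% activity at 10 µM, close to your 15%, so aggregation is an unlikely explanation.

The catechol could also oxidise to a quinone that modifies enzyme cysteines, since no reductant is listed. If substantial inactivation developed during the hour, treated wells would progressively slow while vehicle wells stayed linear, and the potency would depend on the interval fitted. Your time courses will show that, and nothing given suggests it. It limits claims about mechanism more than it threatens the measurement.

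I would report an IC50 of about 2 µM, substituting the fitted value, confidence interval and Hill slope from the full series. Suitable wording is: "T126 inhibited AKT1 peptide phosphorylation with an IC50 of approximately 2 µM in a microfluidic mobility shift assay (3 nM enzyme, 1.5 µM peptide, ATP at Km)." Include the actual ATP concentration and buffer. Keep it as an IC50, because converting to a Ki of roughly 1 µM assumes reversible ATP competition, which this experiment does not test.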